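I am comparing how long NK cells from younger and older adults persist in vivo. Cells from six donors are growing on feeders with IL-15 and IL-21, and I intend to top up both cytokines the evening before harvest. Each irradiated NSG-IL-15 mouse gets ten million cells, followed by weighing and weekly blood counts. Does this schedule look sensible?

Drop that top-up. Strongly activated NK cells can make irradiated recipients lose weight within a day or two, drastically with certain donors, which could remove those donors from your comparison. Rinsing just before injection will not quiet the cells.

Wash every culture 48 hours ahead and reseed at one million cells per mL in cytokine-free RPMI with 10% serum. Persistence appears unharmed in these hosts. Reliability across donors is unproven, so pilot all six, following daily weight and plasma human IFN-γ. If problems remain, try four days, keeping the interval identical across donors.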